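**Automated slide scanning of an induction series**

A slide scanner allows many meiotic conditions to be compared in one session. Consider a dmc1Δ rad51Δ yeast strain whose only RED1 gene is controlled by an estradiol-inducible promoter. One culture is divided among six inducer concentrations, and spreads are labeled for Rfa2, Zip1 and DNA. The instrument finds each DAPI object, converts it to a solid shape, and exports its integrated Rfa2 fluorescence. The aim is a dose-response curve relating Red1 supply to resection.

Solid shapes enclose DAPI-poor spaces, where RPA can form large clumps. Because these become commoner as Red1 falls and arise even without resection, they can distort the curve at low induction. Neither background subtraction nor scanning more nuclei removes this bias.

Run a rad50S version, which makes unresected breaks, at every dose. Collect samples before prophase exit and select Zip1-positive nuclei. Turn off hole filling and dilation for the chromatin mask. From the rad50S scans, fix large-area and low-DAPI limits that identify clumps, and apply them blind throughout.

For at least 100 nuclei per condition, export clump frequency and the clumps' share of background-subtracted fluorescence. Separately export chromatin intensity outside clumps, less retained area times background per pixel. Do not let the software reject clump-bearing nuclei, since it would select differently at each dose.

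Masking remains unproven as a resection assay. Require near-baseline rad50S values and a trend that survives changed limits. Establish tract length by hotspot Southern blotting, using the lane fraction above the parental band minus its time-zero value, and quantify breaks independently.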